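Where does the error go when a fit is handed a wrong number? Simulators fitting free energy curves sometimes fix the noise at sampling error, allowing nothing for imperfections in the model. The adjustable smoothness compensates, and the curve wriggles after meaningless scatter. A mistake in something fixed resurfaces in something fitted.

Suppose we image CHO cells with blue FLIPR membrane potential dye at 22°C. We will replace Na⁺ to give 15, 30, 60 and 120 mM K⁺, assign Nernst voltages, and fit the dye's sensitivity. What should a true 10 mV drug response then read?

The calibration's horizontal axis is calculated, never measured. If such an axis is too wide, the slope flattens to accommodate it. Here Nernst fixes the voltages by assuming that K⁺ dominates, and the sensitivity, or apparent charge z, adjusts as the smoothness did. CHO cells can depolarise half as much as predicted, or less. At half, |z| falls from about 0.7 to 0.35, and our response reads 20 mV.

Nernst calibration can come within about 10% of voltage clamp, but only where K⁺ dominates. Regress log fluorescence ratio on log K⁺ above 10 mM, with an intercept, and compare the slope, |z|, with 0.7. A value of 1 or more suggests underestimated responses. Well below 0.6, suspect overestimation, and verify the calibration electrically before use.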